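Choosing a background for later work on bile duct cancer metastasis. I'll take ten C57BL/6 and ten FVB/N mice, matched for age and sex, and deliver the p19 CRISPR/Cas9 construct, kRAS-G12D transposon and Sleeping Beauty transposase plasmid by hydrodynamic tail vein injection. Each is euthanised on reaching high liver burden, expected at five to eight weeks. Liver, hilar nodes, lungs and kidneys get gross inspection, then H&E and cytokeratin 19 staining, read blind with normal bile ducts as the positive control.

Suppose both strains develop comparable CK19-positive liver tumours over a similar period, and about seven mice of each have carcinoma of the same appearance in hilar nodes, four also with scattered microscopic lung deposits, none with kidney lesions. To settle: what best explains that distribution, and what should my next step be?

I first need to ask whether the deposits came from the liver or arose where I found them. Some injected plasmid does reach lung and kidney, so independent primaries are conceivable. But hydrodynamic injection works by forcing fluid backwards through the hepatic veins, and expression elsewhere is typically orders of magnitude lower. A stray cell would also need transposon integration and p19 disruption together. To explain my findings, that would have to happen in seven of ten mice and produce carcinoma inside lymph nodes, which normally contain no epithelium. That is very unlikely. The lung is a more credible site for a KRAS-driven primary, but here the deposits occur in mice that already have nodal disease, as I would expect with spread. The clear kidneys fit too, although they are weak evidence alone.

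Could I be misreading the sections? Normal lung epithelium expresses CK19, so the stain alone cannot establish origin, and a bulky hilar tumour can grow directly into a neighbouring node. However, I am also matching morphology on H&E. Direct extension could account for an occasional node, but it would not explain scattered lung deposits.

My best reading is therefore metastatic liver carcinoma, consistent with cholangiocarcinoma, spreading through lymphatics to the hilar nodes and probably through blood to the lungs. Both backgrounds support it, and ten mice each give me no reason to prefer either. I would go ahead with C57BL/6 for its wider range of genetic and immunological tools, unless my existing lines favour FVB/N, and plan around roughly 70% nodal and 40% lung involvement. My next step is to characterise the blocks I already have, confirming tumour within the node capsule and staining paired liver and lung lesions for HNF1β and TTF-1. I expect the deposits to match the liver tumours and lack TTF-1.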